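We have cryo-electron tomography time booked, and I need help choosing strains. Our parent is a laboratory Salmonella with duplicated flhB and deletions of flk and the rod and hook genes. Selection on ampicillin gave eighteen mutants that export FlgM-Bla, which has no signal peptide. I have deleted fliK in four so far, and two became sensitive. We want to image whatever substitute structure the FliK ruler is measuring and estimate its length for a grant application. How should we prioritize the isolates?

The usual approach is to image the most resistant or most clearly FliK-dependent strains, but neither property shows that a structure exists. With flhB duplicated, roughly half the survivors may carry secY (prl) mutations that let the unchanged reporter through Sec. Many others may have partly defective flagellar pores, which allow FliK to trigger switching without measuring anything. You could spend the whole session searching for something that was never built, so classify the strains beforehand.

1. Establish the export route by removing fliP from all eighteen. Drop any that remain resistant from the imaging list, and examine them for secY changes or deletions fusing the flgA signal peptide to the reporter. Markers near secY, flhBAE and fliE–fliR can speed up mapping.
2. Sequence the pore genes in the rest, beginning with fliQ and continuing to fliP and fliR. Finish the fliK deletions, and restore flk in separate derivatives. Each manipulation should abolish late export in a pore mutant. Flagellar export that continues without FliK suggests loss of FlhB's cleaved domain.
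3. Assay early export through ampicillin MICs with FlgE-Bla and FliK-Bla, keeping the background rodless. A drop supports a pore defect, although some pore mutants score normally.
4. If a substitution recurs in independent isolates, check whether it is recessive. If so, add its wild-type gene to the parent.
5. Reselect with the extra copies expressed, spreading about a billion cells from each of ten or more cultures. Calibrate around 15 µg/mL ampicillin on bile-salt agar, replica-plate, and retain all colony sizes.

Reserve the microscope for flagellum-dependent isolates that remain unexplained, and leave the length estimate out of the application for now. You can propose that damaged pores slow FliK and give it time to act on FlhB, but label this as inference. The class proportions are also thinly supported, so quote your own counts.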